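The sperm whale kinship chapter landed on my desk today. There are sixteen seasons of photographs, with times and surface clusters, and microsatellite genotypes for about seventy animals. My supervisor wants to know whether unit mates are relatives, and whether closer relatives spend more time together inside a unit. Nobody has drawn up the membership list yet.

A rushed analysis could dilute relatedness by treating two merging units as one, or mistake the separation of two matrilines for a fine preference among relatives. Links under the usual rule only accumulate, and can become too numerous for a check on single bridges to help. Most of my effort belongs in the yearly records.

First, ignoring genotypes, I will form provisional units from whales identified within two hours of each other in at least two years.

Second, for each unit and well-observed year, I will compute half-weight indices, 2x/(a+b). Here x is days in the same coordinated cluster, within about 40 metres, and a and b are each whale's days identified.

Third, I will split those networks by eigenvector-based modularity. Above roughly 0.3 I should suspect subdivision, while absolute eigenvector values below 0.1 mark uncertain individuals. An undivided sparse year proves nothing.

Fourth, I will tabulate the subsets' days together and apart annually. A lasting climb from separation to near-constant company means keeping the original units and dating their merger. Fluctuation means one unit with labelled modules. The evidence is slim and no cutoff is validated, so I will run the kinship tests both pooled and split.

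Fifth, I will test relatedness against shared membership by matrix permutation.

Sixth, in units with every adult female genotyped, I will test relatedness against periods in the same cluster divided by periods when both whales were identified. Zero denominators are missing. Pairs of mothers and their dependent calves come out, but the calves' other pairs stay. I will run permutations with two-hour and daily periods, expecting little power in small units.

Finally, I will compare modules with genetic mother-offspring clusters to see whether matrilines explain any correlation, and repeat any between-unit test without merging pairs, since one pair could drive it.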